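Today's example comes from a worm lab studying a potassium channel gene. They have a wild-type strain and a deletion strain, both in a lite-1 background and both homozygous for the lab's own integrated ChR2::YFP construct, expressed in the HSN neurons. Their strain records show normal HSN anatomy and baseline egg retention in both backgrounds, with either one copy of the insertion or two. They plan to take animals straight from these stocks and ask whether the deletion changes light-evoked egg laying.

When should a design like this worry you? It should worry you when the transgene harms the neuron you mean to stimulate. The integrant wzIs30 does that in some homozygotes, whose HSNs develop abnormally. If a mutant is especially susceptible, a matched control fails to cancel the damage, and poor development looks like poor signaling. With that integrant, you mate homozygous males to otherwise identical hermaphrodites without it and test the heterozygous daughters.

Now look at what this lab has. It is a different insertion, and the neurons and egg retention are normal at both doses. Crucially, that holds in the deletion background too. There is no damage for a cross to remove, so they should use their homozygous stocks as planned.

Here is the procedure. First, grow both strains side by side, well fed and at the same temperature. Second, pick late L4 hermaphrodites so that the ages match. Third, put about 20 of each strain on food with all-trans retinal, put a similar number on food without it, and leave them in the dark for 24 hours. Channelrhodopsin needs retinal, so that second set tells you what light does by itself. The lite-1 mutation already removes blue-light avoidance.

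Fourth, give each animal 60 seconds of blue light at a fixed intensity and count the eggs. Write down the time to the first egg, and note any animal that lays none. Finally, compare the strains on counts, latency and the fraction of nonresponders.

How do you read the answer? If the deletion strain responds less, take that in the ordinary way, as evidence that the gene is needed for a full response to HSN activation. If it responds normally, the gene is dispensable under these conditions, although a redundant pathway could be covering for it.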